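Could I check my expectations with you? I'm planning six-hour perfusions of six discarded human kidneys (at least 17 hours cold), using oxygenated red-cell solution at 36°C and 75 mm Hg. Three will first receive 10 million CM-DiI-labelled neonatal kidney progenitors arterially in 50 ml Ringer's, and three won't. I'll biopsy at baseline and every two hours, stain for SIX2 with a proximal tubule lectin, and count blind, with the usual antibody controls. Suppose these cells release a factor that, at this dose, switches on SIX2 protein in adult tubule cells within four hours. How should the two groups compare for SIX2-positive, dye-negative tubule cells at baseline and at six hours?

Let's follow a tubule cell. It has spent at least 17 hours cold, with SIX2 long since silenced. As we rewarm and oxygenate it, ATP and protein synthesis recover. Meanwhile, progenitors lodge in nearby small vessels and release their factor. Even allowing roughly an hour for recovery, our assumed four-hour response fits within the perfusion.

Could injury and rewarming switch on SIX2 by themselves? Injured tubules do reactivate some developmental genes, but this would have to rival the factor's effect to erase the contrast. Widespread SIX2 expression within six hours is unlikely, and our untreated kidneys measure that background.

Could progenitors lose their dye and pass for tubule cells? CM-DiI is generally well retained over hours, with little time for dilution by division. An impostor would also have to leave the vessel and settle within lectin-positive epithelium, so such cells should be rare.

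At baseline, before dosing, we therefore expect both groups to have few or no SIX2-positive, dye-negative tubule cells. At six hours, treated kidneys should show clearly more, perhaps patchily, while controls stay near baseline. That would fit induction in the kidney's own cells, although it would not by itself demonstrate regeneration.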